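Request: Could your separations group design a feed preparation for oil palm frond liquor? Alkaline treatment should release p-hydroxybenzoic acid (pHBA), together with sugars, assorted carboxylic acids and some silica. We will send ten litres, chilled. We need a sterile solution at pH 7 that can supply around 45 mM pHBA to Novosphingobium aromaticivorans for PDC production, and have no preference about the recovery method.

Reply: Because the target is one of many acids and the product must be neutral, we would design for selectivity as well as recovery. Base cannot distinguish substrate from contaminant. A method that captures everything acidic may score well in a substrate assay while yielding a solution too salty for the culture.

For that reason we would avoid simply extracting at pH 2 and evaporating. Poplar oil obtained that way can take up roughly four equivalents of ammonia per pHBA, probably on account of other acids, and its additional aromatics do not offset the inhibition. If palm is similar, your cells would receive about 180 mM ammonium, and much of the recovered pHBA could be wasted. We don't know that it is similar, so we will titrate a small pH 2 extract to find out.

Our proposed route starts with two equal-volume ethyl acetate extractions at pH 5.5. Stronger acids should mostly remain in the liquor. Recovery of pHBA can be good at this pH from poplar slurry previously heated in acid, but needs confirming with yours. We will back-extract into plain water, assaying successive portions, concentrate to about 75 mM, neutralize with ammonium hydroxide and filter.

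The release criterion will be an ammonium-to-pHBA ratio near 1. At 1.1, your dose brings about 50 mM ammonium. Record what pH control adds, and keep the sum below roughly 100 mM.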